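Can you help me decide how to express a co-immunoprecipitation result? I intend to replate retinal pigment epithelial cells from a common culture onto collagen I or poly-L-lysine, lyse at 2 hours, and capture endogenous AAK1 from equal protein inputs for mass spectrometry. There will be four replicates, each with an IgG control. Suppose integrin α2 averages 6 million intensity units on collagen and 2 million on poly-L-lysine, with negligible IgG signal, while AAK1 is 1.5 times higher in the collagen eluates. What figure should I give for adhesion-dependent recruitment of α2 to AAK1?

The raw α2 signal rises threefold, but you also captured 1.5 times as much AAK1, so the increase per unit of bait is 3/1.5 = 2. Negligible IgG signal leaves nothing meaningful to subtract.

Might collagen simply have raised total α2? The cells come from one culture, and two hours is short relative to integrin synthesis, maturation and turnover, so a change approaching twofold is implausible.

Calculate α2/AAK1 in each replicate, compare the log₂ ratios, and give a confidence interval. Report **a twofold increase in α2 co-precipitating per unit of AAK1 on collagen I relative to poly-L-lysine (log₂ fold change = 1)**.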